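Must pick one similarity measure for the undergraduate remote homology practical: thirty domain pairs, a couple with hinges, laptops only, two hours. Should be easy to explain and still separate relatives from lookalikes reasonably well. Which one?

Use the TM-score from TM-align. It takes about a second or less per pair and runs from 0 to 1, with values below about 0.3 looking random and those above 0.5 usually meaning the same fold. It prints two scores, so have everyone use the one normalised by the shorter domain.

The hinged pairs may score low because the superposition is rigid. Make that a teaching point by having students align each half separately, or show them a flexible FATCAT alignment. Don't rank pairs by the RMSD after bending, though, since bending makes unrelated domains fit better too.

Run all thirty pairs beforehand and hand out trimmed files, with installation done before class. Include a lookalike that scores above 0.5, so students discover that sharing a fold does not prove common ancestry.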